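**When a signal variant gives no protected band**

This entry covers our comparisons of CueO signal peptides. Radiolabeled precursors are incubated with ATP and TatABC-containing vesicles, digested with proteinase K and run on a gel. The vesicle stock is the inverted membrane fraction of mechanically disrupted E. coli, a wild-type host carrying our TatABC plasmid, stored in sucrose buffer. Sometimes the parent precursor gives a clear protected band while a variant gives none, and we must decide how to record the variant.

Hastily dismissing the blank lane as a vesicle fault would discard a real signal defect. Vesicles do fail for lack of the glycolipid MPIase when they are reconstituted from detergent, but our stock was never solubilized, and it transports the parent. Interpret the result normally.

1. Keep the stock unchanged, since native inverted vesicles already contain the glycolipid.
2. Inspect the variant's input lane, because failed synthesis also produces a blank.
3. Repeat parent and variant together for 45 minutes at 37°C with 1 mM ATP, 1 mM MgSO4 and a regenerating system. Sharing one vesicle aliquot removes batch differences.
4. Treat with 0.5 mg/mL proteinase K for 20 minutes at 25°C to destroy external protein, then precipitate with trichloroacetic acid.
5. Confirm that a protonophore, or detergent during digestion, eliminates the parent's band. This ties protection to energized uptake.
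6. Sum protected precursor and mature protein and divide by loading-corrected input, since a variant might affect cleavage alone.
7. If the variant remains at background, record it as transport-defective under these conditions.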